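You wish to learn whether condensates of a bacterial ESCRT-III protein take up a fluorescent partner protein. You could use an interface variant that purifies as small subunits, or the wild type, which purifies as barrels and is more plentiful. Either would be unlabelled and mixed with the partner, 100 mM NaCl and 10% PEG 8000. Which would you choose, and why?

Model answer: Bleed-through between fluorescence channels is no concern, because only the partner is labelled.

The important difference is how far each starting material has assembled. Building a stable oligomer probably uses up the flexible segments that would otherwise link molecules into a droplet, and crowded oligomers can aggregate instead. The barrels do this, so the partner would be offered irregular clumps. Sticking to them could be mistaken for uptake, and failure to enter them for exclusion.

Choose the variant, because the subunits need to be free before crowder and salt arrive. Start near 32 µM, and confirm that there are spheres before measuring partner fluorescence inside and outside them. To check that the wild type shares this capacity to condense, premix it in 4 M urea and dilute it into PEG and salt so that 3 M remains, enough to dissociate barrels while sparing the core. Measure uptake with the urea-free variant, since urea could disturb the partner.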